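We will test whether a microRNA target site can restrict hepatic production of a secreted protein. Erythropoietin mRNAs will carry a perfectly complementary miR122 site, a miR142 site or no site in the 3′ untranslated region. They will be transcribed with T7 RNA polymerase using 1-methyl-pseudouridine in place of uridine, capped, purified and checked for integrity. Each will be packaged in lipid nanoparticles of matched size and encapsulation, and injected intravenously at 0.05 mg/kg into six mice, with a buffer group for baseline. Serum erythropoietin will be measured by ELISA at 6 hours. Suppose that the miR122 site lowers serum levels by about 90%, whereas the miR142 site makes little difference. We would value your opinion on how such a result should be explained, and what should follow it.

Intravenous lipid nanoparticles deliver largely to hepatocytes, which contain abundant miR122, whereas miR142 is mainly hematopoietic. Could 1-methyl-pseudouridine hinder site recognition? That would weaken silencing, so it cannot explain a 90% fall, and it evidently leaves the miR122 site working. Selective failure of the miR142 site is possible, but hematopoietic cells could contribute little when miR122 already removes nine-tenths of the output. Matched particles and the miR142 construct also argue against poor delivery or a general insertion effect.

The result is best explained by miR122-directed cleavage in hepatocytes, which supply most of the erythropoietin. Proceed to a dose range and time course, then test whether expression persists in your intended target tissue.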